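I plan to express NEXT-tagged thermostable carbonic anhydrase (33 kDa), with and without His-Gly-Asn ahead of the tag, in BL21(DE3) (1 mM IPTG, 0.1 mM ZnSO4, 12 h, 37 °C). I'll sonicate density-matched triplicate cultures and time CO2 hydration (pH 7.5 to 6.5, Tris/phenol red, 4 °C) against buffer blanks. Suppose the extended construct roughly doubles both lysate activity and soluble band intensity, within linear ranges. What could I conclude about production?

Your two readouts complement each other, because lysate activity reflects both how much enzyme is present and how well each molecule works. His-Gly-Asn could conceivably alter folding or turnover, but to explain the activity result it would have to double activity per molecule. That is unlikely for three residues separated from the catalytic domain by a flexible tag, and it would not double the band. They add only about 0.3 kDa to a 33 kDa protein, so staining should barely change either. With both signals doubling in their linear ranges, activity per unit of enzyme is roughly unchanged.

Unequal sonication could raise both signals together, but one strain would have to release twice as much of its contents across all three cultures. That is improbable with the same host, density and treatment, and similar host protein bands on your gel would confirm comparable extraction. Background hydration is covered by the blanks, and native E. coli carbonic anhydrase should contribute little beside an overexpressed enzyme.

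You could conclude that adding His-Gly-Asn gives roughly twice as much soluble, active carbonic anhydrase per unit of cell density under these induction conditions, with no evident change in specific activity. Calculate activity as (t₀ − t)/t, where t₀ is the blank time, and use the harvest densities if you also want yield per litre. The result leaves open whether the gain comes from more translation, less degradation or a larger soluble fraction. Running total and pellet samples would help if you want to pursue that mechanism.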